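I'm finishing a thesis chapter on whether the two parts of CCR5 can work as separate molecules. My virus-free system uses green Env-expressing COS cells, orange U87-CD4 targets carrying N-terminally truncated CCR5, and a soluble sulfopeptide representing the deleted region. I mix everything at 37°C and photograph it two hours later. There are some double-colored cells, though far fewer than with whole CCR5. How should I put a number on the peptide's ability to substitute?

Collect a new set of images first, after giving the cells a long period together with peptide while fusion is blocked by temperature. Peptide binding is fast, but recruitment of the truncated receptor afterward seems to take hours. At 37°C, Env probably decays during that wait, so your current value could be severalfold low. Preincubating the cells alone will not help, because recruitment appears to require bound peptide.

1. Run a temperature series for each target line, including peptide with the truncated line, and choose the warmest point without fusion. Expect roughly 27°C for truncated CCR5 and 18°C for whole CCR5. Using 18°C for both would handicap the truncated receptor.
2. Measure surface coreceptor with an antibody whose epitope both forms retain. Match or report the levels, since even a twofold difference can matter.
3. Put in 200 μM peptide at the moment effectors meet targets. This timing is the essential part. Prepare truncated targets without peptide and whole-CCR5 references too.
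4. Keep each line at its chosen temperature for two hours.
5. Just before warming, give control wells a saturating gp41 fusion inhibitor. Appreciable color mixing in these means the arrest leaked, and you should lower the temperature.
6. Transfer to 37°C with the peptide still present, and photograph after two hours.
7. Score F as fused cells divided by the sum of fused cells and unfused targets touching an effector. Your number is 100 × [F(truncated with peptide) − F(truncated alone)]/F(whole).

The timing and temperature advice rests on very few Envs, so test it on yours. Retain your original schedule as one control, and add peptide for only the last half hour in another. Try longer holds before claiming a maximum. An Env that already uses peptide well will gain less. In the chapter, describe the result as capacity for substitution under favorable conditions, since it does not measure efficiency at body temperature.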